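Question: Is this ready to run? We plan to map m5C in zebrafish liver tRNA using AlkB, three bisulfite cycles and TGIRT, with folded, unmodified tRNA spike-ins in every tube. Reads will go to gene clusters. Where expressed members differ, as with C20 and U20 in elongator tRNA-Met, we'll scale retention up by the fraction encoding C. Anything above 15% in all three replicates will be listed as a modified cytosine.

Best answer: The usual concern is incomplete conversion, but your folded spike-ins already give you a check on that.

I'd question the scaling, which treats part of a mixture as silent. When that part can imitate the signal, the correction credits its contribution to the wrong molecules and then multiplies it.

In your case, the imitator is a modified U20, probably acp3U. AlkB leaves it in place, and TGIRT often inserts G opposite it, so the read shows C. Suppose half the transcripts encode U and half of those are misread. You'd get 25% retention, scale it to 50%, and report a modified cytosine where there is none. Replicates would agree, and the spike-ins would look perfect.

So it isn't quite ready. Add untreated and AlkB-only libraries, and flag every mixed C/T position. Sort members by differences elsewhere in the read, since sorting on base 20 puts the miscalls among the C genes. Measure the U members' C rate without bisulfite, and scale only if it's negligible. List position 20 only if retention holds in the sorted C members or clearly exceeds what the U members would supply.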